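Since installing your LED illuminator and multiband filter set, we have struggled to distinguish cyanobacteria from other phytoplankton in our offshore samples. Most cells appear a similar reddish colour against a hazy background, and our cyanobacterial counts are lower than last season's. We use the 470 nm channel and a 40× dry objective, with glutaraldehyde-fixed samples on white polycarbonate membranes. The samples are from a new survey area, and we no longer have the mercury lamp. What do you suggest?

The likeliest cause is the filter set. Cyanobacteria such as Synechococcus stand out through yellow-orange phycoerythrin emission at about 565 to 580 nm, which multiband sets can block while passing red chlorophyll fluorescence. I'd work through these in order:

1. Try the green channel, around 530 to 550 nm, if your set supports it. Phycoerythrin-rich cells should become much brighter than the algae. For routine counts, use a blue excitation cube with a 515 nm longpass emitter, which shows orange and red cells together.

2. Switch to black 0.2 µm polycarbonate membranes, since white ones add haze. Mount them in low-fluorescence oil, close down the field diaphragm and use a 60× or 100× oil objective.

3. Compare fresh and fixed portions of one sample, because glutaraldehyde adds background and storage fades pigments. If fresh looks better, use 1% formaldehyde and freeze slides promptly in the dark.

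The quickest check is a Synechococcus culture or fresh coastal sample. If that also lacks orange cells, suspect the optics. If it looks right, your new area may really have fewer Synechococcus and more Prochlorococcus, which is tiny, faintly red and needs flow cytometry for reliable counts.

Before comparing seasons, check a few samples by flow cytometry, and send us your filter set's part number so we can confirm its passbands.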